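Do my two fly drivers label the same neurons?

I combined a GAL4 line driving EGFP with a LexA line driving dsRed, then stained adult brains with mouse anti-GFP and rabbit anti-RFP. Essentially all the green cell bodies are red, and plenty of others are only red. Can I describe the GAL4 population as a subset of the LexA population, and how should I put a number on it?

You first need to see what a brain without dsRed looks like in this stain. Some rabbit antibodies against RFP also detect EGFP. With one of those, two entirely separate populations would look nested, because EGFP neurons would show both colors and dsRed neurons would show red. Your red-only cells establish only that dsRed gives no green signal.

1. Collect flies carrying just the GAL4 driver with EGFP, and others carrying just the LexA driver with dsRed. Fix, stain and image them alongside the combined genotype. Give every brain all the antibodies, since leaving anti-RFP off the EGFP brains defeats the test.

2. Measure red intensity in the EGFP-only brains, from the faintest neurons to the brightest. This is the deciding observation. If they stay at background, this concern is settled.

3. If they are red, stain another set without anti-RFP. Signal that vanishes points to that primary. Signal that remains points to secondary binding, bleed-through or autofluorescence.

4. Replace a cross-reacting antibody and rerun both controls. Alternatively, image dsRed's own fluorescence in brains without anti-RFP, accepting some loss of weak cells. To view native and antibody signals together, use a far-red secondary, since a red one overlaps dsRed emission.

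5. Choose thresholds that leave EGFP-only neurons red-negative and dsRed-only neurons detectable. Then recount and report the share of green neurons that are red.

To estimate the bias in your existing count, use p = (f − c)/(1 − c), where p is true overlap, f is observed overlap and c is the share of EGFP-only neurons scored red. This assumes similar EGFP levels and no missed dsRed, and it fails when c is near one.

The evidence for this cross-reaction is qualitative and limited to one antibody in cultured cells. Many anti-RFP antibodies are specific, and your control flies will tell you whether yours is.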